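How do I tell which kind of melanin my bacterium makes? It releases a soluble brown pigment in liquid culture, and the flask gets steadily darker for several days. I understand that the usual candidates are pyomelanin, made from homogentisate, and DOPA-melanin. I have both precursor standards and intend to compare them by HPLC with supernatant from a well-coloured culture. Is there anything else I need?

You could end up calling it DOPA-melanin when it is pyomelanin. Homogentisate may be nearly exhausted while the flask is still darkening, and L-DOPA can turn up even in cultures that make no pigment.

Take your supernatant as soon as you see any browning, then acidify and freeze it. Waiting another half day can lose most of the signal. Better still, bracket that moment with samples at most 12 h apart, because the timing is known from only a few Aeromonas strains. If brown broth shows no homogentisate, sample earlier before ruling it out.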